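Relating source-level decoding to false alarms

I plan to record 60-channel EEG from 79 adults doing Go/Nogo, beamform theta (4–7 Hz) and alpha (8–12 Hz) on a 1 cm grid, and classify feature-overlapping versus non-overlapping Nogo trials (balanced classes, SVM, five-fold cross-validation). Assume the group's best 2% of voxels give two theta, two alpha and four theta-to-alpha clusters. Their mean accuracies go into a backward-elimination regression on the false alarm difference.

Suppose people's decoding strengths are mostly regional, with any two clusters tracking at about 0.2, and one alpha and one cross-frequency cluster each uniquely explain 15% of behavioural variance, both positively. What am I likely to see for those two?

Because all eight predictors come from the same recordings, shared signal quality could make them compete in the regression. At pairwise correlations of 0.2, though, the other seven explain only about 13% of any one predictor's variance. That gives a variance inflation factor near 1.15 and standard errors about 7% larger. Serious instability would need correlations nearer 0.8.

Choosing the best voxels in the same sample also inflates their accuracies. However, you select on group decoding rather than behaviour, so a broadly shared upward bias mostly goes into the intercept. It would have to vary with people's false alarm differences to distort the slopes, and the selection itself gives little reason to expect that.

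With 79 people and each cluster uniquely explaining 15%, I would roughly expect standardised coefficients of 0.4, t values around 4 and about 40% of variance explained together. You are therefore very likely to see both the alpha and the cross-frequency cluster survive backward elimination as significant positive predictors, with better decoding accompanying a larger false alarm difference. One of the other six may also survive by chance, and the final fit will be somewhat optimistic, but neither should displace those two.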